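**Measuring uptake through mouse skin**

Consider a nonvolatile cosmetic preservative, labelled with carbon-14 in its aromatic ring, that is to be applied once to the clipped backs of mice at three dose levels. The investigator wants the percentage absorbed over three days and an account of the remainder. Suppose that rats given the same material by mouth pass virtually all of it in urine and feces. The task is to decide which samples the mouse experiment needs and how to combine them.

The experiment needs expired air as well as excreta and tissues. Absorption is calculated by summing recovered label, so an uncollected route lowers the result, and a nonvolatile parent can still yield volatile metabolites. Mice can exhale a few percent of an oral or intravenous dose as CO₂ when rats exhale almost none. This behavior is known for another ring-labelled compound, and the preservative's exhalation should be regarded as unknown until measured. Even oral data from mice would set no safe upper limit for a skin dose.

Cover the application site with a steel mesh guard and house each mouse alone in a glass metabolism chamber. Draw the chamber air through four traps on wet ice. The first two contain isopropanol to retain volatile organics, and the last two contain 1 N NaOH to retain CO₂.

Collect trap fluid and urine at 4, 8, 12, 24, 48 and 72 hours, rinsing the cage on each occasion, and gather feces daily. Count triplicate aliquots of each trap by liquid scintillation and scale to its full volume. At termination, wash and excise the dose site, then take tissues and gut contents. Including rinses and gut contents with the excreta, calculate:

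Absorbed (%) = 100 × (excreta + expired label + tissues) ÷ applied dose.

Report dose-site skin, unabsorbed dose and total recovery separately. Some trapped label could come from impurities or breakdown on the skin, which would overstate absorption, but catching it improves recovery whatever its origin.

Traps may be dropped from later work only if a few mice, run at the intended route, lowest dose and full duration, show near-complete recovery and trapped label that is negligible relative to the absorbed dose. For this first study of the preservative, run all four traps at every dose level for the whole 72 hours.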